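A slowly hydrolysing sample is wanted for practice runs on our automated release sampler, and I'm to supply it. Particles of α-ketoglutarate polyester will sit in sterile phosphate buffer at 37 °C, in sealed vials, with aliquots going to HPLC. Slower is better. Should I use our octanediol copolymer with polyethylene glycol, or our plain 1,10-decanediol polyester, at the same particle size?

Evaporation is the standard worry in a long run, but the vials are sealed. What makes me pause is picking a monomer purely for durability, since it will eventually be set free and may have biological activity of its own. In culture, decanediol particles hold back osteoblast differentiation and heighten macrophage inflammation, probably in part through toxicity, so there I would want octanediol, whose particles favour differentiation.

That harm requires living cells, however, and these vials contain only buffer and polymer. The aliquots end up in a chromatograph. I can choose on ordinary chemical grounds, by which the more hydrophobic polymer should admit less water and hydrolyse more slowly. I'll use the decanediol polyester.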